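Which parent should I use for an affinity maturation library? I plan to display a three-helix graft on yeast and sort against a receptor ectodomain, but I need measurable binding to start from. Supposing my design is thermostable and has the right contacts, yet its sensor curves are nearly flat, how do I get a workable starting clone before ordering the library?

Sensor curves reflect the whole molecule, scaffold included, so identical contact residues can give very different signals. A disulfide remote from the motif can boost apparent affinity more than tenfold and beat nearby ones, even with a parent melting around 70°C. This is known for one pair in a three-helix design, so yours needs a comparison.

Editing only around the motif could cost you your best parent. Make single-disulfide variants throughout the bundle, including a scaffold-only link between the far ends of the motif-bearing helices. Measure each as a purified monomer, treating none as neutral, and build the library on the strongest binder.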